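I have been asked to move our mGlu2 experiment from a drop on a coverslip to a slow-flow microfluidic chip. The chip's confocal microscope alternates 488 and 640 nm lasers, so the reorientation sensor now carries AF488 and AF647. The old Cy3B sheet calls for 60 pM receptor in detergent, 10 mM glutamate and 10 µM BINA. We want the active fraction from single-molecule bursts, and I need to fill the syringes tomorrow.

The chip still sends one receptor at a time through a focus full of ligand, so I have to consider what else the new laser excites. BINA is tolerable near 532 nm but adds fluorescent background at 488 nm. Flow will keep bringing in more of it, and at 10 µM it could hide my dimmer bursts beyond the reach of any subtraction.

I will load 1 µM BINA and keep the 10 mM glutamate. That should leave bursts distinguishable and still reorient the receptor fully. Diluting the stock tenfold preserves the solvent fraction.

The background has only been described qualitatively, on one setup, so I will first flow protein-free buffer with and without BINA at working power. With a 0.16 ms interphoton limit, I need rates well below 6 kHz. Later I will subtract each channel's background rate times the burst duration, using the matching ligand condition.

Tubing can adsorb hydrophobic compounds, so I also want to check saturation. I will pass the Cy3B reorientation sensor through the chip at both doses and compare active fractions on the old microscope.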